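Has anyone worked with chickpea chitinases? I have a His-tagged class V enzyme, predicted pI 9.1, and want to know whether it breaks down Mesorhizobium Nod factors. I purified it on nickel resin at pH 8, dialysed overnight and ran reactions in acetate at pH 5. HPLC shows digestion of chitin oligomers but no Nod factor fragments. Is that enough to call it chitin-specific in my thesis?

Not yet. A chitinase handled that way can pass the chitin control while its Nod factor activity goes undetected. Make a new batch, changing extraction, handling and assay together.

1. Lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. At the same pH, wash with 20 mM imidazole and elute with 600 mM.
2. Straight away, add an equal volume of glycerol and bring the pH to 7.0 with 500 mM sodium acetate, pH 4.0. Find the amount beforehand on blank buffer.
3. Skip dialysis, since strong dilution deals with the imidazole. Use fresh enzyme at 0.25 µg/mL in 25 mM potassium phosphate, pH 7.0, with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA.
4. Incubate for 12 hours at 37 °C beside an empty-vector preparation. Extract with n-butanol, separate on C18 and confirm fragments by mass spectrometry.

The evidence comes from a single enzyme, and nobody knows which change is decisive. If yours stays negative, compare pH 5, 6 and 7, add more enzyme with matched imidazole controls, and try other Nod factors.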